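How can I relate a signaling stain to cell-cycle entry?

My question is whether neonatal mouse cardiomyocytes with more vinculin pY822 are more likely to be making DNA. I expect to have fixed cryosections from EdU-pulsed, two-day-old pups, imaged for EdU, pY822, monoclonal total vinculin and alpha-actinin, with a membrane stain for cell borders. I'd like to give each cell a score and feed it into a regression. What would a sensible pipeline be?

A typical pipeline would find vinculin-positive pixels and score the phospho-channel within them, which would give your regression the wrong predictor. At this age, pY822 staining is predominantly in dots within the cytoplasm, while the monoclonal picks out adhesions. A cell full of specific dots could score low, and any association with EdU might reflect its adhesions more than its overall pY822.

Build the score from the cell outline instead. Segment on the membrane stain, retain alpha-actinin-positive cells, and include both their interiors and their junctions. Process hearts from two-day-old homozygous Y822F pups in the same batch, along with no-primary and single-label controls. The dots vanish in newborns with this non-phosphorylatable mutation, making it the right reference for your threshold. Without the mice, use phosphatase-treated sections, which check phosphate dependence without identifying the protein.

For each cell, sum the pY822 above threshold and divide by cell area. Don't require vinculin overlap or treat a pixelwise ratio as percent phosphorylation. Then fit a logistic regression of EdU status on that score, with a random intercept for each pup.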